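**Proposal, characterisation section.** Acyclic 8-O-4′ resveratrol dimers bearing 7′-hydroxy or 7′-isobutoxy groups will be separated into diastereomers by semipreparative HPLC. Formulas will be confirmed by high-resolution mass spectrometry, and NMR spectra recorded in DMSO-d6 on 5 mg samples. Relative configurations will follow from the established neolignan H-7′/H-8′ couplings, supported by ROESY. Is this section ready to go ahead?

**Review.** The last step imports a criterion from another compound class, studied mostly in another solvent. Imported criteria assume that the original surroundings came along too. A sequence change that TEV protease tolerates in vitro, for example, can almost prevent cutting in cells, probably because a neighbouring folded domain obstructs the site.

Here the assumption is that erythro stays at 3–4 Hz, as in neolignans in chloroform. For these alcohols in DMSO it is about 6.3 Hz, and threo is 6.4 Hz, probably owing to conformational averaging. Erythro products would be entered as threo, and ROESY would not expose the mistake.

Please revise, since neither measurement separates these isomers, including the ethers. Specify HSQC and HMBC to locate C-7′ and C-8′, and provisionally assign threo where both are 0.5–1 ppm further downfield, comparing only pairs with the same substituent in the same solvent. Include at least one alcohol pair in acetone-d6, where the proposed threo isomer should give about 7.0 Hz and the erythro 5.8 Hz.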